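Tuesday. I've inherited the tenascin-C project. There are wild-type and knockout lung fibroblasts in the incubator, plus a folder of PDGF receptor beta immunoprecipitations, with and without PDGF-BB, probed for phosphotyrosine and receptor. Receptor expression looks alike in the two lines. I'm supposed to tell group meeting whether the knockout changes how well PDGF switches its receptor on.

A quick phospho/total figure could make me miss altered activation. PDGF only reaches surface receptors, and matrix loss might change their number despite matching totals. I'll rerun this with parallel dishes for surface biotinylation, left unstimulated to avoid ligand-driven internalization. Streptavidin-captured receptor over a stable surface control gives me S, vehicle-subtracted phospho/total gives R, and input receptor gives T. With everything relative to wild type, I'll work out R × T/S per replicate. My slide needs overall phosphorylation, surface abundance and this per-surface-receptor index together.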